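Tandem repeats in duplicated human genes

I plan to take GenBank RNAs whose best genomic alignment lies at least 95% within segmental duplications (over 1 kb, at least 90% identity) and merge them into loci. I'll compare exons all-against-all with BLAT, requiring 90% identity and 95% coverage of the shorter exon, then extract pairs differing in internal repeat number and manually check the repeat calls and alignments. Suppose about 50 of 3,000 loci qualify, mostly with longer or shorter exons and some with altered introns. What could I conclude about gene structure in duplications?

Aligning exons between highly similar duplicates identifies corresponding sequences, and a change in internal repeat number appears as a gap spanning repeat units. Misalignment could mimic this, but your manual review addresses that. The identity and coverage thresholds will miss some heavily altered exons, and genes without deposited RNAs go unsampled.

You could conclude that tandem repeat changes contribute to structural variation in a small fraction of duplicated human genes, about 1.7% of the loci surveyed, with the true fraction possibly higher. They mainly lengthen or shorten exons and sometimes alter intron structure. Whether they affect function, or occur more often than in single-copy genes, would require separate comparisons.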